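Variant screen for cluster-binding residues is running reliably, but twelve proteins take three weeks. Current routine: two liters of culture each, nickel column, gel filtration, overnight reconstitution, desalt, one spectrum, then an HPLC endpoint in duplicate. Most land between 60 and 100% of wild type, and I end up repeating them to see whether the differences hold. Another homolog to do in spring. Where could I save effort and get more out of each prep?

I'd stop reconstituting every variant and screen the proteins as purified. Reconstitution can repair weakened sites, sometimes even with a ligand missing, and an endpoint lets slow enzymes catch up, so both may be squeezing your results into that 60 to 100% range.

Try 250 to 500 mL cultures, parallel nickel gravity or spin columns, and a quick desalt, with wild type in every batch and matched air exposure. Immediately record a spectrum, the ratio of the cluster band to 280 nm, and iron per protein by a ferene plate assay. Replace duplicate endpoints with three early time points, below about 15% conversion. Put the saved effort into three independent cultures, which tell you directly whether differences hold.

Pilot this on wild type, your weakest variant and one that looks normal. If wild type loses its cluster or activity on the bench, purify anaerobically. Failing that, keep small parallel reconstitutions and compare how fast the cluster band decays in air or with a chelator. Reserve gel filtration and full characterization for the few interesting variants, and freeze half of each prep so that follow-up needs no new culture.

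For spring, use an alignment, a predicted structure and your current results to pick the likely ligands. Add one nonconserved cysteine as a neutral control and a mutant lacking all the likely ligands to define the assay's floor. That could halve the panel. Where single variants stay ambiguous, make pairwise doubles instead of repeating them. Progressive loss as you remove more cysteines supports their being ligands, provided the proteins stay folded.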